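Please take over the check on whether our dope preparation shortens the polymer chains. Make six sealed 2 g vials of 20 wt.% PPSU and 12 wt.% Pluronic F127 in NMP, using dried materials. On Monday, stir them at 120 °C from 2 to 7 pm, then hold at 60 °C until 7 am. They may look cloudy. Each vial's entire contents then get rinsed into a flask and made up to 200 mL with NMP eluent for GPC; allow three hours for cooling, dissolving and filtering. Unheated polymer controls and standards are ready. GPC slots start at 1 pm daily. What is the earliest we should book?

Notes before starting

On the clock alone, heating ends at 7 am Tuesday, and three hours of workup takes me to 10 am. That leaves three spare hours before the first slot. I need to decide whether anything about these mixtures could use up that margin or spoil the samples.

Cloudiness is the first candidate. F127 is a PEO–PPO–PEO block copolymer, and at 32 percent total polymer it may well separate from PPSU, depending on temperature. If I were taking aliquots, I could sample unrepresentative phases. But each vial goes into its flask whole, and a roughly hundredfold dilution in a solvent for both polymers should erase that history. I have no need to wait for a clear dope.

Could it set on cooling and dissolve too slowly? The PEO blocks can crystallize near room temperature, and concentrated PPSU solutions can gel on standing. Still, these will be held at 60 °C until workup, the materials are dry, and each portion is only 2 g. PPSU should not crosslink at 120 °C, and the familiar thermal gelling of F127 is mainly a behaviour in water. Even a soft physical gel should disperse within the time allowed.

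Next I should check the loading. Each vial holds 0.40 g PPSU and 0.24 g F127, giving 2.0 and 1.2 mg/mL in 200 mL. Those are ordinary GPC concentrations and should filter easily, so no further dilution or concentration step is needed.

Finally, F127 is the likelier component to degrade, since polyethers oxidize in warm NMP with trapped air, and commercial material already contains a lower-mass diblock fraction. Its trace may also overlap the PPSU tail. The unheated controls show those starting features, though, and any damage caused by heating is what I am being asked to detect. That affects how I read the traces without delaying injection.

I will book Tuesday at 1 pm. I am quite sure the samples can be ready, most likely by about 10 that morning.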